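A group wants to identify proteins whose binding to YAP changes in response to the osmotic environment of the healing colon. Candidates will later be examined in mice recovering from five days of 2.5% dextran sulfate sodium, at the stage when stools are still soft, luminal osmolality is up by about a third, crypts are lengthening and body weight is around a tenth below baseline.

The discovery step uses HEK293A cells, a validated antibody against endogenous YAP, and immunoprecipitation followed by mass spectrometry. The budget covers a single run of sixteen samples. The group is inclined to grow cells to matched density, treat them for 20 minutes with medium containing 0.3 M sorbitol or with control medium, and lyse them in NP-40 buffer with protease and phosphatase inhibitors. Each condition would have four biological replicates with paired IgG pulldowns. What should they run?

Culture medium is roughly 300 mOsm/kg, and adding 0.3 M sorbitol takes it to about 600. If normal colonic contents are around 300 to 350, a rise of one third adds only about 100 to 120. The proposed treatment therefore imposes about three times the increase seen in the mice, and crypt cells beneath mucus may experience less than the lumen does.

That gap could change which proteins are found. An ideal cell loses about half its water when osmolality doubles, compared with a quarter when it rises by a third. The larger shock is likely to cause much stronger crowding, stress kinase activation and condensate formation, and could shift YAP complexes into material that NP-40 leaves insoluble. The risk is a reproducible list of severe-stress partners that consumes mouse experiments without applying to the healing colon. A milder treatment will probably yield fewer hits, and how many is uncertain, but they would be better candidates.

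The remaining choices hold up. Twenty minutes allows phosphorylation and relocalization while leaving little time for protein abundance to change. Matched density controls a major influence on YAP, and paired IgG pulldowns account for background binding that might itself change with treatment. HEK293A cells lack some colonic proteins, but they have a functioning Hippo pathway, and the mouse work will test relevance. Adding a second dose would sacrifice replicates or controls, since the design already fills all sixteen places.

The group should lower the sorbitol to 0.1 M, giving about 400 mOsm/kg, and otherwise run the experiment as proposed, with four YAP and four IgG pulldowns per condition. Proteins enriched over IgG can then be ranked for the mouse study by their change in recovery relative to YAP itself.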